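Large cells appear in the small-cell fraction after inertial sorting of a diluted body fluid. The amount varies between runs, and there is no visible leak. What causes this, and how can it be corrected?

The likeliest cause is variation between samples, with crowding or residual viscoelasticity spoiling the focusing of large cells. Run beads of their size in buffer: clean sorting implicates the sample, while poor sorting implicates the setup.

- If the sample is responsible, wash it into buffer, pass it through a 40 µm strainer and load a consistent cell concentration, starting two to five times lower.
- If flow or the outlet split varies on timed collections, check the syringe setting, clear bubbles and debris, and keep outlet tubing lengths and heights fixed.
- If contamination comes mainly at the start or end, collect only during steady flow.

Should it persist, try flow rates 10 to 20% either side of your setting, or add a second pass, accepting some cell loss.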